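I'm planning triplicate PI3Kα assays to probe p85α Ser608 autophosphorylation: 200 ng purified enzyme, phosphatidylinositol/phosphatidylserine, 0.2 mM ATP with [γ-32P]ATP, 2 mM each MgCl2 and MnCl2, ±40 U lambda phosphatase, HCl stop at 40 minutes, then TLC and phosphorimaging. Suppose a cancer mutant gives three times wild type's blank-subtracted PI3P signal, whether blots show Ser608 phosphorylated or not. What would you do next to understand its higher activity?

Before chasing a mechanism, I'd consider whether lambda phosphatase could be eating your product. Forty units nominally hydrolyse about 40 nmol of a small test substrate per minute, against only about 1 pmol of kinase, so there is ample capacity for Ser608. But it is a protein phosphatase, and a phosphoinositide headgroup at a membrane surface should be a poor substrate. Any modest first-order loss would also remove the same fraction from mutant and wild type. Most decisively, you see threefold without phosphatase too, so product hydrolysis cannot have created the difference.

The other question is whether anything runs out in 40 minutes. Assuming 50 μL, you have 10 nmol of ATP. At a rough 1 to 20 turnovers per minute, the kinase would use 0.04 to 0.8 nmol, under a tenth of it. Accessible PI could be tighter, depending on your vesicles, but depletion would hold back the faster enzyme and shrink the ratio. It would not generate a threefold advantage.

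I'd therefore accept that the mutant is more active under these conditions and that Ser608 phosphorylation doesn't explain it. Next I'd vary PI and ATP separately, using initial rates and matched p110α amounts, to distinguish higher turnover from better apparent substrate affinity. Alongside that, measure binding to liposomes of varying phosphatidylserine content, and test activation by a bisphosphorylated PDGF receptor peptide. If the peptide lifts wild type towards the mutant while barely stimulating the mutant, that points to lost p85 inhibition, as expected for helical-domain mutants such as E545K. If the mutant still responds and binds membranes better, that points to enhanced membrane engagement, as expected for H1047R. Then confirm the result with PIP2 vesicles and magnesium alone, which are closer to cellular conditions.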